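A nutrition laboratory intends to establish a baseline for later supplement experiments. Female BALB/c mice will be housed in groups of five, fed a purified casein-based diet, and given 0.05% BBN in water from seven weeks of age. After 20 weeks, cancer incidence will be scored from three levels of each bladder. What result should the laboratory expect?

The design treats the target organ as a fixed property of the chemical. In fact, where a carcinogen produces tumors can vary with the animal and with what it eats. A count from one organ then confuses a change in the location of cancer with a change in its amount.

Both influences are in play here, since this strain and sex respond unusually to BBN and the response is sensitive to feed. The bladder score may understate total cancer, and a later supplement that merely shifted tumors elsewhere would appear protective.

On standard chow, the great majority of these females develop carcinoma of the renal pelvis or ureter within 17–20 weeks, and only about one in six develops bladder cancer. Wasting and early death are common, most likely because of the upper tract tumors. On a purified diet lacking alanine, limited evidence indicates that those tumors largely disappear while bladder cancer persists and may increase. The responsible dietary difference is unknown, and casein contains alanine, so neither pattern can be promised for the proposed feed.

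The laboratory should obtain its forecast from a pilot that runs this diet beside chow. It should track weight from the first month, finish near week 17, and section both renal pelves, both complete ureters and the bladder from survivors and casualties alike. Incidence should be recorded by site, and the exact diet documented and held constant thereafter.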